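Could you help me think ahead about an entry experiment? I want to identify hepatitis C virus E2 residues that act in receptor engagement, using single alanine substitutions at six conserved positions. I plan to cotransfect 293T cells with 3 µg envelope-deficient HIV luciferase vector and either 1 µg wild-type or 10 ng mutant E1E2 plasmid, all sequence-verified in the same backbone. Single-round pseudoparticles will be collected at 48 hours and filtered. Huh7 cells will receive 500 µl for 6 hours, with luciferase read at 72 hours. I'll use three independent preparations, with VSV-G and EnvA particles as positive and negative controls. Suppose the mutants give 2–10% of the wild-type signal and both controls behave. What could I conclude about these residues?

The first thing I'd compare is what the producer cells receive: 1 µg of wild-type plasmid but only 10 ng of each mutant. That is a hundredfold difference in envelope DNA against the same amount of HIV vector. Cores bud whether or not envelope is available, so the mutant supernatants could contain plenty of particles carrying very little E1E2.

Could that alone give 2–10% of the signal? Infectivity needn't be proportional to plasmid dose, since incorporation can saturate, but I need only a ten- to fiftyfold loss from a hundredfold cut. A completely harmless substitution could readily land there. VSV-G and EnvA would still behave, because neither reports how much E2 the mutant particles carry, and normalizing to p24 wouldn't correct it.

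Even at equal doses, I'd wonder about folding. Conserved E2 residues often support structure or association with E1, and losing either reduces entry without the residue touching a receptor. That is a realistic possibility for any of the six.

So I couldn't conclude that these residues act in receptor engagement, or even that the substitutions impair entry. The low signals would most likely reflect, at least in part, envelope shortage. I'd repeat with 1 µg of every construct, adding wild type at 10 ng to see what dose alone does. I'd then measure E1 and E2 relative to p24 in pelleted particles, check folding with conformation-sensitive antibodies, and test CD81 binding. A mutant that is incorporated and folded normally but binds and enters poorly would support a role in receptor engagement.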